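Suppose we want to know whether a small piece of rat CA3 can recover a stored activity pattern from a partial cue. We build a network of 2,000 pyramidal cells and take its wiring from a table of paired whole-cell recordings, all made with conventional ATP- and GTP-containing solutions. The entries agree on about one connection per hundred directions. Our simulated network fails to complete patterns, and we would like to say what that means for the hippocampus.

Before we say anything, look at what we fed the model. We treated a detection rate as a connection probability. But pipettes leak on their way to a cell, and their nucleotides may switch off the very synapses being counted. Agreement across the table is little comfort, since similar solutions can share a bias.

Now do the arithmetic. Expected inputs per cell equal p times (N − 1). At 0.01, each cell gets about 20. At 0.05, roughly what nucleotide-free patching or voltage imaging suggests, it gets about 100. That could change our answer entirely.

So rerun with 0.05 per ordered pair, treating it as a probable underestimate, and sweep from 0.01 to 0.15. The top value reflects anatomical contacts, which are not all synapses. Report where completion begins. Failure only at the bottom tells us little about the hippocampus.

The evidence for masking is limited, and these values apply to local rat CA3 slices. If your conclusion hinges on them, ask for interleaved recordings with and without ATP and GTP, about 500 directions each, in matched slices.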